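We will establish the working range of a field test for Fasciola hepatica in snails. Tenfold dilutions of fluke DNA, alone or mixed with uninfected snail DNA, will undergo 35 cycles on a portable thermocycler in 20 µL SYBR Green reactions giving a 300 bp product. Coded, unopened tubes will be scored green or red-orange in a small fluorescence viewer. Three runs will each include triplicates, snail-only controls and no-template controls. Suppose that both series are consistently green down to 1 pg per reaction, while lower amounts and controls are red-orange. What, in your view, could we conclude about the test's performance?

We could conclude that the test reproducibly detects 1 pg of fluke DNA per reaction by visual scoring, and that snail DNA at the amount tested causes no loss of sensitivity visible in a tenfold series. Its working range as a yes-or-no test runs from 1 pg to the highest amount tested.

The main question with SYBR Green is whether a green tube really reflects amplification of the target, because the dye binds any double-stranded DNA, including snail DNA and primer dimers. If either were bright enough to mislead, however, the snail-only or no-template controls would turn green, as would tubes containing too little fluke DNA. All of these remain red-orange. The colour therefore depends on the amount of fluke DNA added, and since a picogram is far too little to see directly, it must reflect amplification.

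The matching endpoints also show that the result holds in the presence of the host DNA that field samples will contain. Coding the tubes protects the colour calls from expectation, and keeping them closed limits carryover of product. Triplicates in three runs give nine concordant results at each level in each series, which is reasonable support for a working range.

With tenfold steps, the transition lies somewhere between 0.1 and 1 pg, so 1 pg per reaction is the appropriate figure to report, with or without snail DNA, alongside the amount of snail DNA used.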